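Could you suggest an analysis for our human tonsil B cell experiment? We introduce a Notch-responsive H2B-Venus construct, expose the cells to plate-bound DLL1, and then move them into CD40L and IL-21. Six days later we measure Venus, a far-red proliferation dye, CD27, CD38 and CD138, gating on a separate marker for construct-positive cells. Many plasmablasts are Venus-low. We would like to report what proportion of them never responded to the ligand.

Your final signal reflects how much Venus a founder made, how often it divided, and any later synthesis or loss. In mouse B cells, dimness becomes more common with plasma cell differentiation even at matched division number. About half of mouse marginal zone cells also start dim while expressing high Hes1, and they appear especially ready to differentiate. Counting dim plasmablasts could thus overestimate nonresponders. This is correlative evidence from one mouse line, so your human system needs its own validation.

Begin with your existing files. Within each dye peak, compare Venus-low percentages across CD138 levels, and across CD38 levels if CD138 is scarce. A rising percentage means that division correction is insufficient.

Next, sort bright and dim cells straight after DLL1 exposure. Measure HES1 and DTX1 in both, remembering that other pathways influence them, and culture the fractions separately. Compare background-subtracted Venus with F0/2^n, the starting signal halved for each of n divisions, wherever that prediction exceeds background. If plasmablasts from bright founders fall short, suspect extra loss. Report ligand response from the measurement made before differentiation.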